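A hasty reader takes clean results from several organs to mean that the mouse line Ucp1-CreERT2 acts only in brown fat. It also acts in a few cells of the brain's choroid plexus, which such surveys skip.

Likewise, CD25 with CD127 identifies mostly conventional helper T cells in blood. In breast tumours, cells with both markers can resemble regulatory cells, possibly through conversion, and get misclassified. Each claim of specificity outruns the places examined.

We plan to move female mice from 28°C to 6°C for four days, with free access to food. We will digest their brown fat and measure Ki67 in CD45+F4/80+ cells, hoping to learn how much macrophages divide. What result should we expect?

One marker is being trusted in a changed tissue, so whatever else bears it will be counted under the wrong name.

| Selector | Overlooked cells |
|---|---|
| Ucp1-CreERT2 | Choroid plexus cells |
| CD25 with CD127 | Regulatory-like tumour T cells |
| F4/80 | Monocyte-derived dendritic cells |

Expect Ki67 to rise, probably mostly through dendritic cells. That attribution comes from transcripts, and analogy alone couldn't supply it. Hypothetically, a gate containing 10% dendritic cells cycling at 50%, and 90% macrophages cycling at 1%, reads 5.9%.

A higher reading therefore won't establish macrophage division. Exclude eosinophils and monocytes, then score CD64+MerTK+ macrophages separately from the remaining CD11c+MHCII+ dendritic cells. Multiply each subset's share of the gate by its cycling fraction to see which supplies the signal, and claim macrophage proliferation only if their own fraction rises.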